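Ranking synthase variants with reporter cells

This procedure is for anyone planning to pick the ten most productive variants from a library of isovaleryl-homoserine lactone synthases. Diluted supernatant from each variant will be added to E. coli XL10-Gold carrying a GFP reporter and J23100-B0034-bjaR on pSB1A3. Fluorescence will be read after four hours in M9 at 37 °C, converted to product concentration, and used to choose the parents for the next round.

1. Before screening, exchange the B0034 ribosome-binding site of bjaR for B0033. Keep its ATG and leave GFP translation untouched. Abundant BjaR activates the reporter without inducer, and the original strain spans only three- to fourfold, so noise can easily reorder similar variants. Weaker translation gives about a tenth of the background and four times the induced signal.

2. Use the S107R form of BjaR if the supernatants contain only traces of product. B0033 raises the half-maximal concentration (EC50) about fourfold, and this substitution lowers it about sixfold without otherwise altering the response.

3. Run the new and original strains, a bjaR knockout and reporter-free cells at zero, working and saturating inducer. Record fluorescence and optical density. Any background above autofluorescence that persists in the knockout needs a separate repair, for example at the reporter promoter.

4. Put fresh standards on every plate, because the old calibration no longer applies.

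5. Dilute samples onto the rising part of that curve, since saturated wells cannot be ranked. Correct for dilution and advance the ten highest producers.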